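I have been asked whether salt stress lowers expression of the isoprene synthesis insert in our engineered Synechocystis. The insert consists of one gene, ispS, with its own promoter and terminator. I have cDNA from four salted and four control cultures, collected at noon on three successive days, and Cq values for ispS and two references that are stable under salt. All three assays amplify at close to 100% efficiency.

Is one target enough? I would doubt it for a multigene operon, where internal promoters, early termination or unequal RNA decay can send neighbors in different directions. There I would measure every gene alongside the product. This insert contains only ispS, though, so I have already covered all of it.

I'll proceed normally. For each sample, ΔCq is the ispS Cq minus the mean reference Cq. Mean control ΔCq minus mean salted ΔCq gives the log2 fold change, which I'll report for each day with a confidence interval across cultures.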